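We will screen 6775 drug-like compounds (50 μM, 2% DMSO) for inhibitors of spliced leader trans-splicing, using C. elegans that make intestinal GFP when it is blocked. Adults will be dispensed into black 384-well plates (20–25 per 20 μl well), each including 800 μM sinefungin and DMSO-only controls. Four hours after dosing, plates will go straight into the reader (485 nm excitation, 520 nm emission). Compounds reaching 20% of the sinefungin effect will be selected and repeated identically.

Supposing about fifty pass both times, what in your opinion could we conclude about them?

The reader measures all the light leaving a well at 520 nm, and each compound is still present when the plate is read. The main question is therefore whether a compound could supply 20% of the sinefungin increment through its own fluorescence.

A 20 μl well at 50 μM contains 1 nmol of compound. Twenty-five adults occupy roughly 0.1 μl, of which the intestine is only part. Even if intestinal GFP reached a generous 1–10 μM within four hours, there would be roughly 0.03–0.3 pmol per well. The compound is thus in excess by thousands of times or more, and a molecule with a thousandth of GFP's brightness at these wavelengths could cross the threshold. Fifty hits represent about 0.7% of the library, a plausible frequency for such weak fluorescence among drug-like aromatic compounds and their impurities. A true inhibitor, by contrast, must enter a notoriously impermeable animal, block trans-splicing and leave enough gene expression intact to produce mature GFP within four hours. Such compounds should be much rarer.

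The identical repeat removes chance errors, such as wells receiving extra worms, but fluorescent compounds will repeat very reliably. Neither sinefungin nor DMSO controls can reveal them. Toxic compounds might also raise worm autofluorescence, although the fluorescence accompanying death is mainly blue, making this a smaller concern.

The fifty can therefore be described only as compounds that reproducibly increase green fluorescence in the well. Most, and possibly all, are likely to be fluorescent artefacts. They should be read at 50 μM in medium without worms, and tested on worms lacking the reporter, since some may brighten on uptake. A reading immediately after dosing would also expose signal that precedes GFP synthesis. Survivors should show reporter-dependent intestinal GFP by microscopy after washing, and reduced trans-splicing of endogenous transcripts by RT-qPCR, before being called inhibitors.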